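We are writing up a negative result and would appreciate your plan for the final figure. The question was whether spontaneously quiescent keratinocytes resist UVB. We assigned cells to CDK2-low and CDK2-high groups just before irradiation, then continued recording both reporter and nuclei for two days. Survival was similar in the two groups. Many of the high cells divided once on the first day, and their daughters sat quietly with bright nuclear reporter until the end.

Those daughters with nuclear reporter have low CDK2 activity, so they appear to have entered quiescence after irradiation. Their survival is padding your high group and could erase a real difference.

Rebuild the figure from complete traces, with separate curves and proportions for previously quiescent, newly quiescent and continuously cycling lineages. To avoid rewarding cells merely for living long enough to arrest, add a panel that classifies survivors after most arrests and follows them onward. Before calling the result negative, test whether p21-null keratinocytes fail to become quiescent and die more than wild type, allowing for unirradiated controls.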